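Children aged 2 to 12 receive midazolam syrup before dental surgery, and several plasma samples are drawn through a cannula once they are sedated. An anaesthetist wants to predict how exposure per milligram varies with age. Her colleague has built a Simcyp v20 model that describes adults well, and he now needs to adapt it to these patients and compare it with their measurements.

**1. Which processes produce the measured exposure?**

Swallowed midazolam meets CYP3A4 in the gut wall and again in the liver. Oral AUC = dose × fa × Fg × Fh / CL, where CL is clearance and the fractions are those absorbed, escaping the gut and escaping hepatic first pass. Adults lose roughly half in the gut, so both organs' development matters.

**2. Why is switching the hepatic profile insufficient, and what works better?**

The switch also replaces the gut assumption. Salem carries a maturing intestinal curve, but Upreti carries none. He should specify one gut curve and compare both livers against it, doing this in turn for maturing, flat and Upreti-shaped intestines, with constant CYP3A5 settings. The Upreti-shaped intestine gives young children more enzyme and should lower their predicted AUC.

**3. How should he judge the candidates?**

He calculates FE = predicted/observed, reading predicted Cmax at the observed peak time because sampling is sparse. He wants 10^mean(|log10 FE|) no higher than 2, ideally 1.25 or less, and no drift in FE with age. Evidence for Upreti in both organs is limited and inconsistent, so it must pass this check too.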